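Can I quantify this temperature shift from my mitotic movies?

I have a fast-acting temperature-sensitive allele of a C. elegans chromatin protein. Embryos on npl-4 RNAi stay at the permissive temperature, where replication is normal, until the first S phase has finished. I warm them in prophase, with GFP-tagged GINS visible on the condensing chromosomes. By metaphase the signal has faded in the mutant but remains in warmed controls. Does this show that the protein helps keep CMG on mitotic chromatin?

Yes, that is a reasonable reading, and mitosis is the right stage to measure.

Missing mitotic GINS becomes hard to interpret when a protein has been absent during initiation, as with ordinary feeding RNAi. Failure to assemble CMG and failure to activate it can then look identical, and you separate them by scoring GINS on the condensed chromosomes immediately following meiosis II. Your shift comes after S phase. The helicases had already assembled, activated and copied the DNA, and you saw GINS on chromatin before warming. Neither initiation defect can explain its disappearance.

Go ahead with the movies you have. Outline the chromosomes in each frame, subtract background, and divide their total GINS signal by the same embryo's value before the shift. Align the traces at nuclear envelope breakdown and compare mutants with warmed controls imaged at identical settings, which accounts for heating and bleaching. Include unshifted mutants as well. You can then report a requirement for retention when unloading is blocked, although the effect need not be direct.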